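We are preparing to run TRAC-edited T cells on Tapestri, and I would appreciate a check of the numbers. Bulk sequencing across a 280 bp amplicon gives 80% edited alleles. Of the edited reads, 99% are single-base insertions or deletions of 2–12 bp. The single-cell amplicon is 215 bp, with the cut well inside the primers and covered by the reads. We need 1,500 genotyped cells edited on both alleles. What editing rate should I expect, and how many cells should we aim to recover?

Expect about 80% and size the run in the ordinary way. Single-cell rates can fall well below bulk when a guide often makes deletions over about 40 bp and the amplicon is short, leaving products under roughly 170 bp. Nearly all your edits remove 12 bp or less, so their products are at least 203 bp. There is no reason to discount your rate or redesign the amplicon.

1. Estimate the biallelic fraction. If the two alleles are edited independently, it is 0.80 × 0.80, or 64%. Treat that as a starting value, since cells that take up plenty of Cas9 tend to be edited on both copies.

2. Allow for cells without a genotype at TRAC. Use your facility's usual genotyping rate. If that is 85%, you need 1,500 / (0.64 × 0.85), or about 2,760 recovered cells. Aiming for 3,300 adds a margin of about a fifth.

3. Convert recovered cells to input cells using the facility's capture rate, and follow the recommended loading concentration and viability requirements.

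4. Make the first run your pilot, using the same population that you sequenced in bulk. Include unedited cells as a separate control if you can, so that you can recognize background calls.

5. Call edits with the standard filters, typically at least ten reads and a 20% allele fraction.

6. Compare the assays at the allele level. Add the number of monoallelic cells to twice the number of biallelic cells, then divide by twice the number genotyped. That figure should be near 80%, with an indel spectrum resembling bulk. The percentage of cells carrying any edit will usually be higher.

7. Replace the assumed 64% and 85% with your measured values, and collect more cells only if you are short of 1,500.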